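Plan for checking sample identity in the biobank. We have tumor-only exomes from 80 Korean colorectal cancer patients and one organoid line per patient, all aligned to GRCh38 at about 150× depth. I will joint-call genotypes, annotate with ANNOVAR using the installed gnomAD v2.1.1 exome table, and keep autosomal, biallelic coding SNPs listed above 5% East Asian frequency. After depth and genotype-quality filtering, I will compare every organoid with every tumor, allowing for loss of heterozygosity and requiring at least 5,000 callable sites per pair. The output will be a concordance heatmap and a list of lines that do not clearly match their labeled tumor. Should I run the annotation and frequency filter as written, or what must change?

The first thing that could spoil your site list is the genome build, because gnomAD v2.1.1 was called on GRCh37 and your reads are on GRCh38. However, ANNOVAR distributes a lifted-over hg38 version of that exome table and selects database files by build name. An hg38 run with only the hg19 table installed would stop on a missing file. Even a mislabeled table would leave so few common coding matches that pairs would fail your 5,000-site minimum, so it would not quietly produce a convincing heatmap.

Liftover does lose or misplace a small share of sites, but the table only chooses your markers. The genotypes all come from the same alignment build, so those losses cannot make two patients look alike. The East Asian frequencies suit a Korean cohort, and a 5% cutoff should leave on the order of twenty thousand coding SNPs, comfortably enough at 150×.

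Could a true pair look mismatched? Somatic mutations, even in hypermutated colorectal tumors, touch very few common SNP positions. Loss of heterozygosity matters more, since a pure organoid can look homozygous where stromal cells keep the tumor heterozygous, but you already allow for it. Matched normals are unnecessary because you are comparing inherited variants directly between samples.

Conversely, unrelated patients will share many common genotypes, and tolerating allele loss raises that background. They will still show opposite homozygous calls at many hundreds of sites or more, whereas true pairs should show few. Comparing every organoid with every tumor displays that background and reveals where any swapped line belongs.

Run the annotation and frequency filter as written. I am confident that it will give you ample markers to match the lines to their tumors, and nothing in the plan needs to change.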